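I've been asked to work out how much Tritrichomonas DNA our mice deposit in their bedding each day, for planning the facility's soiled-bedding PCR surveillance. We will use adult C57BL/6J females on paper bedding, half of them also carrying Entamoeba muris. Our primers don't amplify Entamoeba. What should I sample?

Cross-reaction with the amoeba is the obvious concern, but the primers rule that out.

Counting protists in co-infected mice does remind me of the tuft cell problem. There, fecal copies can stay level while cecal burden drops, probably because shedding represents the residents poorly. Cecal burden is what tracks ileal tuft transcripts, so it must be measured before blaming metabolism or immune suppression, and neither ileal qPCR nor cecal succinate can replace it.

That error needs feces to be standing in for a population elsewhere. Here they stand in for nothing, because the DNA reaching the bedding is the very quantity wanted.

I'll collect and weigh a day's feces, extract about 150 mg, run ribosomal DNA qPCR and scale up to copies per day. No cecal samples are needed.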